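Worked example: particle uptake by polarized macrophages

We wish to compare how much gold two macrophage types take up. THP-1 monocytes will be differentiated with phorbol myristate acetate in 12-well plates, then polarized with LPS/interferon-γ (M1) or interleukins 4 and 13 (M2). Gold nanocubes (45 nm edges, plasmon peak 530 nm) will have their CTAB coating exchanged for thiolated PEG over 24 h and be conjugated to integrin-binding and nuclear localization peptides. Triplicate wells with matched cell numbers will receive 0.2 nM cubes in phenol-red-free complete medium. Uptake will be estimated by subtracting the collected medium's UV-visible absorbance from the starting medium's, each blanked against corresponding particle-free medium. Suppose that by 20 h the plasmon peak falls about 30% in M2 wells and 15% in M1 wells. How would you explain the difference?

The plasmon absorbance of dispersed gold nanocubes is proportional to their concentration, so a fall in the peak measures how many have left the medium. Blanking against the corresponding particle-free medium removes the contribution of the medium itself. The method assigns the missing gold to the cells.

Aggregation or settling could also lower the peak, so we should ask whether either could produce this difference. CTAB-coated particles readily aggregate in salty media, but these cubes carry thiol-anchored PEG, which stabilizes them sterically, and serum proteins generally help keep them dispersed. Substantial aggregation would also be visible in the spectra already being collected, as broadening or a red-shifted shoulder. Dense gold particles do settle somewhat over 20 h, but both cell types receive the same cubes in the same medium for the same time. To explain the result, an additional 15% of the dose would have to precipitate only in M2 wells, and there is little reason to expect that with this coating. A shared loss would actually make the contrast look smaller. For example, if 5 percentage points were lost in both, the cellular shares would be 25% and 10%.

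The straightforward explanation therefore holds: with cell numbers matched, M2 macrophages take up roughly twice as much gold as M1 macrophages. The depletion corresponds to about 0.06 nM versus 0.03 nM, or roughly 3.6 × 10^10 versus 1.8 × 10^10 cubes per millilitre, counting both internalized and surface-bound particles.

This fits their biology. Interleukins 4 and 13 promote a scavenging phenotype with active receptor-mediated endocytosis and macropinocytosis, whereas LPS and interferon-γ direct cells toward inflammatory signalling and microbial killing. Differences in the integrins available to the targeting peptide may also contribute to the greater uptake by M2 cells.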